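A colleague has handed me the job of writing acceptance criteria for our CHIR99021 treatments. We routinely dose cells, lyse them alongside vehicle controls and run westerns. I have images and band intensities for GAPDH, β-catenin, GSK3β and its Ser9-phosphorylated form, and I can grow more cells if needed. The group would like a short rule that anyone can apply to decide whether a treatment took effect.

My first instinct is to ask for unchanged GSK3β, since the compound just occupies the ATP site. But cells exposed to CHIR99021 can end up with less of the protein too. SH-SY5Y cells do at 10 µM over 24 hours. An equality rule could therefore throw out good batches, so I will write explicitly that total GSK3β is allowed to fall.

That means GAPDH, or a total-protein stain, has to tell me about loading. For each of the three targets, I will divide the band by its loading control, then divide the treated value by the matched vehicle value.

What shows that the drug worked? β-catenin should build up once GSK3 stops marking it for disposal, so my pass condition is increased β-catenin with comparable loading. Faint GSK3β beside strong β-catenin and steady GAPDH makes sense. A lane that is faint throughout sends me back to loading, transfer or sample degradation.

I will keep phospho-Ser9 in the record but give it no vote, because the compound inhibits without that modification. Its ratio to total could fool me: an unchanged phospho signal over two-thirds as much total would look like a 50% gain. Both components must appear wherever the ratio does.

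I still need a number for β-catenin, and there is no universal one to borrow. I will run several independent pilots with our dose and timing, confirm them by AXIN2 induction if possible, and put the threshold above the spread between vehicle replicates. Then I will make sure confirmed batches pass and vehicle-against-vehicle comparisons fail.

If GSK3β drops consistently in those pilots, I can list that as corroboration. I won't demand it untested, since the drop is not universal and its usual size and cause are unsettled. A short pulse or a different inhibitor would need its own check.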